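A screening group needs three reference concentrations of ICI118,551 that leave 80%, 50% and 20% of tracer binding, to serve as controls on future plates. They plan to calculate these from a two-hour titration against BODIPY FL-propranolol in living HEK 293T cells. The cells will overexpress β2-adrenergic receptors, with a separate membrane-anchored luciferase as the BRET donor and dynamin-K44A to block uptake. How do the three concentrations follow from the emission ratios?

Most people would incubate on the bench, fit a sigmoid and invert it. Consider what that assumes.

Let R be the 530/480 ratio. Its increase over tracer-free wells, ΔR, follows acceptor density near the luciferase, so approximately ΔR = kNθ, where N is local receptor density and θ is tracer occupancy. Normalizing to tracer-only wells gives

Y = 100 × (N/N₀) × (θ/θ₀).

With N and the tracer supply fixed, a competitor can only reduce Y. For complete one-site displacement at concentration C,

Y = 100/(1 + C/IC50), so C = IC50 × (100/Y − 1).

In these cells, however, low ICI118,551 concentrations drive Y above 100 after two hours at room temperature, despite dynamin-K44A. An increase in N is one possible reason. No IC50 can generate such values, so a forced fit distorts all three controls.

Incubation on ice restores one-site behavior, with an IC50 around 10 nM that is specific to those conditions. Titrate against 300 nM tracer for two hours on ice, read at 27 °C, and set the controls at 0.25, 1 and 4 times the fitted IC50 for plates incubated the same way.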